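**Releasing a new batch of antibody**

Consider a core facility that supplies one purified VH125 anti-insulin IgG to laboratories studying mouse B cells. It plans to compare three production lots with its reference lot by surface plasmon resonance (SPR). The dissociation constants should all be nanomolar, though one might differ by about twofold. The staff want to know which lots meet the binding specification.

Compare the lots by SPR as planned. Capture each at a similar density, and inject the same insulin dilution series in the same buffer at the same temperature. Subtract reference-surface and blank signals, fit the association and dissociation rates, and calculate KD = koff/kon. Also compare maximum binding per unit of captured antibody, which can reveal inactive material. Replicate runs of the reference lot show how much variation belongs to the assay.

A twofold difference calls for another approach when distinct anti-insulin clones are competing for use as B cell receptors. There, the apparently weaker IgG can retain insulin about ten times longer on cells, and comparing close candidates at equal receptor expression is the best bet. Here, every vial contains the same antibody. There is no rival clone to lose, and its behavior as a receptor has no bearing on whether the preparations match.

Release the lots that fall within the preset limits, and hold back any that reproducibly fall outside them.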